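How much does a mutant really lose? The influenza polymerase substitution F363A is chosen to prevent binding to RNA caps, but it also loosens contact with the host's transcription machinery. That probably helps explain its faster movement through the nucleus, for which cap binding gets the blame.

Likewise, ATG2A holds membranes together and passes lipids between them. Some mutants labelled transfer-deficient reportedly hold on poorly too, so their failure in cells cannot establish that transfer is required. In each case the label lists only the intended damage.

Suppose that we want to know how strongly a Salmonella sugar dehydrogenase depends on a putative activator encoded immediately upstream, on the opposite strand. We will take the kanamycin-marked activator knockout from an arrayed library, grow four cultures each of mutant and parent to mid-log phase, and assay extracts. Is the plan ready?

Here a strain's name stands in for a description of its damage, although cutting out one component can injure whatever adjoins it. The activator is the intended loss, and the dehydrogenase or its promoter the possible extra one, which would inflate the dependence. That is only a suspicion here, but E. coli's Keio ΔyqhC does lack the beginning of its target, yqhD.

Before growing cultures, locate the construction primers' homology arms, or sequence both cassette junctions. Compare the replaced interval with the current annotation on both strands. If it is well clear of the target and its control region, proceed. If it touches either, build a narrower deletion inside the activator gene.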